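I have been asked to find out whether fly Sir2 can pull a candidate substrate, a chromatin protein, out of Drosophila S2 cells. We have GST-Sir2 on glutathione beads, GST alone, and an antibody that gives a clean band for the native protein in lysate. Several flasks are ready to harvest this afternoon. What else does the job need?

It needs another day. The cells' own sirtuins may already have stripped off the acyl group my bait recognizes, and my antibody would show a healthy input either way. Inhibitor in the lysis buffer cannot put that group back, so I must let it accumulate while the cells are alive. I'll give half the flasks 10 mM nicotinamide for 24 hours and half vehicle, checking viability and prey acylation because fly cells may need a different exposure. Then I'll compare capture relative to each input. An increase would suggest a substrate without proving it.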